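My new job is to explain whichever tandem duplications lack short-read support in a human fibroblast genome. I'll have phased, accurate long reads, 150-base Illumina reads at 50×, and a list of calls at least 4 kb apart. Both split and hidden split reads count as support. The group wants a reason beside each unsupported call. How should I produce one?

I'd be interpreting blanks, after a mixture has passed through copying and detection. Such steps shortchange some sequences, so a blank may say little about what went in. Reptile parasite surveys have this trouble: primers meant for Hepatozoon favour a relative when both are present, and the clean trace conceals a mixed infection.

My concealed member would be the junction, amid healthy depth from other repeat copies. If I wrote "identical to reference" throughout, I'd mostly be wrong. Roughly three quarters of unsupported duplications have distinguishable junctions with hardly any correct reads across them, probably owing to poor sequencing.

So I need two measurements per call. I'll assemble the alternative allele with 2 kb flanks, requiring three closely matching spanning long reads. Then I'll calculate what fraction of 150-base junction windows prefer a reference edited to contain the duplication, and count Illumina reads crossing without mismatches or indels. Below 0.3, I'll write "uninformative junction". At 0.5 or more with under five reads, I'll write "probably poorly sequenced". If both measures are high, I'll inspect alignment and caller thresholds.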